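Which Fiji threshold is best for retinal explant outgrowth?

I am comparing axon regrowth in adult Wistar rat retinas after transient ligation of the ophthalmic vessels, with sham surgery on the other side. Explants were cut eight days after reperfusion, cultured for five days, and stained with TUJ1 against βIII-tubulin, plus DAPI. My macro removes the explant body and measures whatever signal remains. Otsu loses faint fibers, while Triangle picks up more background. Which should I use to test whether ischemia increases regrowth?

TUJ1 also labels some migrating astrocytes and Müller cells, and these become more numerous around explants after ischemia. Either threshold will include them, tilting your comparison toward apparent regrowth. DAPI cannot fix this, as elongated glial processes frequently have no visible nucleus.

Add an antibody to GFAP and change the macro to expand the explant outline by 200 µm. Mask the filenames, then count thin, continuous TUJ1-positive, GFAP-negative fibers crossing anywhere on that outline. Resist automatically subtracting a GFAP mask, because axons like to run along glia. Check those spots in a confocal stack. Use explants of the same size, average five to eight attached ones per retina, and pair ligated with sham eyes by rat.

If you cannot restain, count only clearly traceable fibers and call the counts provisional. Describe any area gain as increased βIII-tubulin-positive area that may reflect axons, glia, or both. Your existing macro is suitable for measuring axons only if co-staining shows that glia contribute negligibly in both groups.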